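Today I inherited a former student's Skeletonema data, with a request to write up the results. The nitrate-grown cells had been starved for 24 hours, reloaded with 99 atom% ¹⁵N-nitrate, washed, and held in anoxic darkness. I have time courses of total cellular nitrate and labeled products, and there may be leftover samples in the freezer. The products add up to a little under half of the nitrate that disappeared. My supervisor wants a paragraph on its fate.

Before I name any sink, I need to know how much of that cellular nitrate was actually ¹⁵N. The 99% describes the bottle. If starvation left old nitrate behind, the store could have been only half labeled, and its unlabeled products would be absent from these columns.

So the freezer comes first. With three or more washed time-zero samples, I can make freeze-thaw extracts, measure labeled and total nitrate in each, and obtain f as labeled over total. I will then divide each product's excess ¹⁵N gain by (f × the fall in total stored nitrate) and sum the yields. I also need the medium records, since uptake of outside nitrate could have shifted f.

If nothing was saved, I will present the yields based on 0.99 as lower bounds and tabulate alternatives for f of 0.5, 0.7, and 0.9. Evidence on typical labeling is too sparse for me to borrow a value. My paragraph would then offer unlabeled product as the first explanation for the shortfall, with leakage and assimilation left unproven.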